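Non-reducing western blots are used to detect proteins joined by oxidation. For p53, peroxide can give almost no signal in cells grown in high glucose, but a clear one after low-glucose growth. Glucose probably powers removal of the bonds, and withdrawing it only during exposure doesn't restore the signal.

The general point is that a negative result may describe how a sample was raised, even once it has left those surroundings.

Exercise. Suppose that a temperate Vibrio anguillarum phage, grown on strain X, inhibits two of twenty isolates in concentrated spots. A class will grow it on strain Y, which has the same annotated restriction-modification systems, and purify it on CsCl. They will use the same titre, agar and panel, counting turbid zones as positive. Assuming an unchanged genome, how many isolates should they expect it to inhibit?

Solution. The test is being repeated faithfully on something produced under different circumstances. Because production can leave lasting changes, repeating the test need not repeat the result. Strains X and Y stand where the two growth media stood, and purification resembles withdrawing glucose, in that it removes the surroundings without necessarily undoing their effects. The resemblance is only one of pattern, since the suspected cause in phages is DNA methylation. An answer of "two" could be far too low.

The class should forecast a wide interval, from almost none to about fourteen. That upper figure comes from knowledge of these phages, whose spot-test range can go from about 10% to 70% with the propagation host, although it need not rise at all. Identical genomes, purification and matching annotations don't justify a tighter forecast, but results for other phages grown on X and Y could. To find out, spot both stocks together at equal titre in triplicate, and plate dilutions before calling any extra zone productive infection.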